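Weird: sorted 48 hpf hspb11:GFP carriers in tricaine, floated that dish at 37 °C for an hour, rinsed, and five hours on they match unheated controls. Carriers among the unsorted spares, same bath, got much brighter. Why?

Most likely it's the tricaine, which was still in the sorted dish during heating. Mild heat shock appears to induce this reporter through muscle activity rather than temperature itself. Warm embryos move more, so anesthetizing them for just that hour can abolish the response, even if you rinse afterward. The spares were free to move, and show that the bath and reporter work.

For routine runs, sort carriers, rinse three times, and allow about an hour for swimming to recover. Transfer them into prewarmed, tricaine-free medium, check that they move during heating, and anesthetize again only for imaging. If your sorted embryos still look healthy, you can reheat them that way as a quick check, but use fresh ones for measurements.

A less likely possibility is that the sorted dish warmed more slowly, because it held more liquid or made poorer contact with the water.

To separate these, split recovered carriers into identical dishes with equal volumes, heated or unheated, each with or without tricaine. Check the temperature inside the heated dishes, rinse everything afterward, and image five hours later at fixed settings. If only the drug-free heated group brightens, as I'd expect, it was the tricaine. If both heated groups do, suspect the original dish. If neither does, sort the day before, or heat first and identify carriers afterward.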